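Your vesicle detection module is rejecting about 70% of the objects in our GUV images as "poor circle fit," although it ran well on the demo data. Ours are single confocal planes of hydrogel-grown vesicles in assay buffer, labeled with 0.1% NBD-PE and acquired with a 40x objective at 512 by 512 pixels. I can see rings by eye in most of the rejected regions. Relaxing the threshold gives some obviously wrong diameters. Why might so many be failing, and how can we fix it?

The likeliest causes are clustered vesicles and dim rings. Vesicles grown on gel in saline can come off in bunches, which the fitter may treat as one noncircular object. NBD is also a modest fluorophore that bleaches quickly, and 0.1% is little label. Your eye integrates around the whole ring, whereas a fitter can mistake noise for membrane. Either would explain the wrong diameters. I can't tell which without seeing the images, so restore the threshold and overlay the fits on about 20 rejected objects.

If the circles straddle touching rings, check your buffer and harvest. On PVA at around 150 mM salt, vesicles grow as crowded, attached domes that tapping releases in clusters. Use less lipid so they grow apart, starting with 5 µL of 1 mg/mL per 22 mm coverslip. Detach them by gently pipetting just above the surface, then dilute about fivefold. Avoid tapping, and don't sonicate, which damages them. Other gels and charged lipids may behave differently, so compare with your usual harvest.

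If the rings are grainy or broken, apply a Gaussian blur with a sigma of 1 to 1.5 pixels before detection, keeping the raw data for intensity measurements. The quickest confirmation is to image a fresh field with and without 4x line averaging. If acceptance jumps, signal is the problem. For future batches, use 0.1 to 0.2 mol% rhodamine-PE or an Atto 488 lipid, or 0.5 to 1% NBD-PE if you need that dye.

If mainly small vesicles fail, check the pixel size. An unzoomed 40x field at 512 pixels is often 0.4 to 0.7 µm per pixel, so a 10 µm vesicle spans only about 20 pixels. Zoom or use 1024 pixels to approach 0.2 µm per pixel, and rescale any pixel-based settings inherited from the demo.

If isolated rings are bright but truly noncircular, the rejection is correct, and the vesicles are probably deflated or moving during the scan. Match the inside and outside osmolarities, cover the chamber and let them settle.

For existing images with touching rings, or that smoothing doesn't rescue, locate vesicles with a circular Hough transform, then fit the radial intensity peaks with RANSAC to ignore stray points. Both are in scikit-image. Check about 30 diameters by hand across the size range, and don't report sizes from the current surviving 30%, which probably favors large, bright, isolated vesicles.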